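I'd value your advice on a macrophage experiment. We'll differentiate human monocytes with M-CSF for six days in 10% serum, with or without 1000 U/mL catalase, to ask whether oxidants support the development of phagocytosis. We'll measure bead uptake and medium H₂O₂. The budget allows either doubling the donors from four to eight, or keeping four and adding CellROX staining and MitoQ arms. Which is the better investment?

Your basic design treats and measures the outside of the cell, then draws a conclusion about the inside nearly a week later. Over such a span, cells can answer the loss of a metabolite by changing how fast they make it. If your macrophages overcompensate, poorer bead uptake would look like a need for oxidants when it came from a surplus. More donors would only make you more confident of the wrong explanation.

There is reason to suspect this. When monocytes become dendritic cells in catalase, their internal oxidant signal can rise even though medium peroxide falls, probably through extra production. That evidence is slim, and macrophages may behave differently.

Take the second option, which tests it. Read CellROX and medium H₂O₂ from the same wells, correcting each arm for its own autofluorescence. Run vehicle, catalase, MitoQ and both together, using 20 nM MitoQ as a starting point for finding a tolerated dose that lowers the signal. Brighter cells whose phagocytosis is restored by MitoQ would implicate oxidant gain. Dimmer cells, with MitoQ imitating catalase, would support oxidant loss.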